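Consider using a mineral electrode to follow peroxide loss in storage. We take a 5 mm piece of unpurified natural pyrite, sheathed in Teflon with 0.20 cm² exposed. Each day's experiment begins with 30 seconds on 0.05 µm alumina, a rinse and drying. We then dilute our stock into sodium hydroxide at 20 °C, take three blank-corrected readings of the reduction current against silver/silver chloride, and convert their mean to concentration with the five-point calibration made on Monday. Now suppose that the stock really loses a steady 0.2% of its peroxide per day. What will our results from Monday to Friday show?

We first need the size of the signal. Monday to Friday spans four days, so the stock loses about 0.8% of its peroxide. To see that, we need the current per unit concentration to stay constant to within a few tenths of a percent.

Our electrode is unlikely to come close. Peroxide reduction depends on the state of the surface, and natural pyrite varies in its impurities, inclusions and grain structure. Each polish leaves a slightly different roughness and set of active sites, which then oxidise in air and alkaline peroxide. The Teflon fixes the geometric area, but not the activity. As a rough estimate, we should expect sensitivity to shift by several percent or more from day to day.

Monday's calibration converts each such shift directly into an apparent change in concentration. Blank correction removes background current without correcting the slope, and our three readings share one surface, so they can agree closely while all being wrong. Recalibrating after each polish with freshly standardised peroxide would help, although replicate permanganate titrations would be a better way to follow so small a loss, preferably over several weeks.

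Our five results will therefore wander by much more than the true change, perhaps with some days above Monday's value. Any fitted trend will mainly describe the electrode, and we will be unable to distinguish a loss of 0.2% per day from no loss at all.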